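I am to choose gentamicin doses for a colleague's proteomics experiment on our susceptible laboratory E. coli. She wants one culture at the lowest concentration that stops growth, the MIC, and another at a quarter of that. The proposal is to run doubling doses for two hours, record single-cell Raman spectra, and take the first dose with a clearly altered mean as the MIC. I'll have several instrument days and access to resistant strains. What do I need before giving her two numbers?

Both numbers depend on detecting a response near the MIC. In susceptible laboratory E. coli, about half the cells look unchanged there, and gentamicin moves responders in opposing directions. The mean understates what is happening. If that made me overshoot, both her doses would be too high.

1. I'll start with the individual cells, because their spread decides the analysis. I need about 50 per dose, near and above the expected MIC, plus 50 untreated that day, at 532 nm for 15 seconds each.

2. I'll remove glass and fluorescence contributions, normalise over 650–1750 cm⁻¹ and take the control mean away from every spectrum.

3. I'll plot treated and untreated cells on the first two principal components, never pooling days or doses. A clear one-sided shift means trying the average first. No shift means checking signal quality and plating to confirm that the drug works.

4. If cells extend past the controls on both sides, I'll build a gentamicin library, marking untreated cells "no effect" and those at inhibitory doses "effect". On their full spectra I'll train a support vector machine with a radial kernel.

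5. At each doubling dose I'll measure five new treated cells and five controls, classify the treated ones and accept the majority.

6. The dose where the vote flips becomes my provisional MIC. In the E. coli strain used for training, votes turn around the MIC and are nearly always right, except just below it.

7. I'll compare voting with averaging on days kept out of training, with resistant strains included, and retain the more accurate.

She is bound to ask, "How much can I trust that, and what if it's off?"

It is a workable estimate, but neither its superiority to averaging nor its accuracy across strains is established. I'll run an overnight growth test on the same dilutions. If they disagree, she gets the growth-based MIC and a quarter of it.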